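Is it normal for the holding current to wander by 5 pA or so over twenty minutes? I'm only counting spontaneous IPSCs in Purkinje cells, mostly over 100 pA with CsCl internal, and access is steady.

Yes, that's normal. A 5 pA wander over twenty minutes is very stable for a Purkinje cell on CsCl, and with steady access it won't affect counts of events over 100 pA. Measure each event against its local baseline, keep the detection threshold fixed, and carry on.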